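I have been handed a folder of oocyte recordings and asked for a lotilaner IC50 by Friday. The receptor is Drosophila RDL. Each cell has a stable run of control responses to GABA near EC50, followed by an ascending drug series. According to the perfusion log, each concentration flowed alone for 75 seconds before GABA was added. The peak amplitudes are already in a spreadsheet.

The natural first move is to normalize the peaks and fit an inhibition curve. Is there any reason I shouldn't?

I would hesitate if lotilaner had first reached these receptors together with a low concentration of GABA. That can push the opening response above control, with inhibition appearing only on later pulses, so those peaks would make a poor measure of potency. But the log shows 75 seconds of drug before every test. These receptors were preincubated, and I have no reason to expect an overshoot. The ordinary fit is right.

For each cell I will calculate 100 × test peak / control peak. Then I will fit percent remaining = 100 / [1 + (concentration / IC50)^h], where h is the Hill slope. I will check that the concentrations cover both sides of the midpoint, inspect the residuals, and summarize log IC50 across cells with a confidence interval. My report will state the GABA level and preincubation time. I need no additional recordings for this question.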